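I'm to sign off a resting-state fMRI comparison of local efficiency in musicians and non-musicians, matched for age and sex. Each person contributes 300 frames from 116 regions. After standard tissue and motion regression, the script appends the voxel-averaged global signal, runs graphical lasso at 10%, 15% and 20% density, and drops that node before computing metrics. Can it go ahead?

Age would be most people's first suspect, but the groups are matched. What stops me is that a control variable is being penalized along with the variables of interest. Anything that limits its coefficients can limit its ability to control.

Our appended signal may therefore be nearly idle, and if musicians lie stiller, I could mistake that for an effect of training. Agreement across our three densities wouldn't reassure me, since graphical lasso is sensitive to motion throughout roughly 5–25%, and mostly insensitive only beyond it.

The script needs changing. An extra global node doesn't alter motion relationships, but regression before estimation weakens them. The evidence is limited, and the penalty is only a possible culprit. I'll replace the append step with a least-squares fit of each region on the global signal, and use the residuals. Since that can distort group differences, I'll also run without it. For both, I'll plot the correlation with mean framewise displacement over 2–50% density, and include mean displacement and mean connectivity in the group model.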